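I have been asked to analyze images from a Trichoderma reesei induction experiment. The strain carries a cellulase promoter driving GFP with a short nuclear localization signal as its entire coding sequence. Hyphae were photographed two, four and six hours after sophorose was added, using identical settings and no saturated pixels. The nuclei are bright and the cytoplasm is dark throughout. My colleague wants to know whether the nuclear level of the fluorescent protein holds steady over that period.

Normally I would read amount from nuclear brightness, which can mislead when GFP is fused to a transcription factor. The factor may be degraded while the tag glows on in the nucleus, and then only a time-matched Western blot distinguishes intact fusion from leftovers.

Here, though, the construct encodes just nuclear GFP. There is no partner to lose, and the glowing molecule is exactly what I was asked to measure. I will outline the nuclei, subtract background, correct for bleaching and compare mean intensities across the three times. No blot is needed.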